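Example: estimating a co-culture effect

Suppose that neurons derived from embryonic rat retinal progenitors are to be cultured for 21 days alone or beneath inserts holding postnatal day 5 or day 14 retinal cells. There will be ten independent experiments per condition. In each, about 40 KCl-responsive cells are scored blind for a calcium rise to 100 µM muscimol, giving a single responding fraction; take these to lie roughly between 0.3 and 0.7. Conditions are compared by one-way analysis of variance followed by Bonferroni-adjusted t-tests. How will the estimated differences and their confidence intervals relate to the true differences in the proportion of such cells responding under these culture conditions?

A fraction is bounded and cannot be exactly normal, which matters when values crowd against zero or one or rest on very few cells. Here each fraction represents about 12 to 28 responders out of 40, for which the binomial distribution is nearly symmetric. Its standard deviation ranges only from about 0.072 to 0.079, so the variances are also similar. Averaging ten experiments in equally sized groups improves the approximation further. Distorting the intervals would take strong skew or extreme outliers, for which the stated range leaves little room. Cells within a culture may resemble one another, but using one fraction per experiment carries that variation into the error term.

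The materials have side effects worth considering. Inserts can adsorb factors, and their cells consume nutrients as well as secreting signals. These effects could influence why the conditions differ, but they are part of the conditions being compared and do not bias that comparison. Likewise, KCl selects excitable cells and can temporarily load them with chloride. With a common sequence and adequate washout, substantial differential carryover is unlikely, and KCl-responsive cells are the stated population of interest.

The estimated differences should therefore be essentially unbiased for the true differences in responding proportion, and the intervals should have close to their nominal coverage. Bonferroni-adjusted intervals will jointly contain all three true differences about 95% of the time, or slightly more often. With 27 residual degrees of freedom, their half-width is about 2.55 times the pooled standard deviation times the square root of 2/10. As a rough estimate, that is nine percentage points with cell-sampling noise alone, or fourteen if the overall standard deviation between experiments is 0.12. The planned analysis is sound, and no transformation is needed.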